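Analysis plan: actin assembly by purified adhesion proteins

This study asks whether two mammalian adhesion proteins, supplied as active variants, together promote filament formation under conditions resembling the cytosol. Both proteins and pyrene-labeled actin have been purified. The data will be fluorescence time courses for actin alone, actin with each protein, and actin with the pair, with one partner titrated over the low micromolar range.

The primary comparison will be made at 37 °C, pH 7.0 and 100 mM KCl, all set together, with pH adjusted at the working temperature. Merely supplementing a room-temperature buffer with salt could conceal real activity. Salt weakens electrostatic contacts, while warmth and lower pH promote actin assembly and may provide more nuclei to stabilize.

The endpoint will be fold stimulation, defined as a sample's maximum slope divided by that of actin alone under identical conditions. A pilot at 1.5–2.5 µM actin will establish whether the concentration must be lowered to resolve the lag.

Every preparation will also undergo an activity check at 25 mM KCl, 20 °C and pH 7.8. Stimulation confined to this check will indicate a functional complex without detectable effect in the primary condition. Failure in both will prompt a review of protein quality and activation.

The rationale rests on active mutants of talin and vinculin alone, so recovery is not assumed. Positive results will be followed by KCl titration toward 150 mM, TIRF filament counts and a repeat with profilin.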